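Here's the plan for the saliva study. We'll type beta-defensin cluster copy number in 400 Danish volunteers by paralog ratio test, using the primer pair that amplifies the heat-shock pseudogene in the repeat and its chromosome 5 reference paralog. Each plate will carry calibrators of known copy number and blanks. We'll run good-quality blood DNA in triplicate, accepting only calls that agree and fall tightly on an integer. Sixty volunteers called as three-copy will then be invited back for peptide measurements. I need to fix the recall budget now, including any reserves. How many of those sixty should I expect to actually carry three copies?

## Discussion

Three copies is reasonably common in northern Europeans, so sixty calls from 400 is plausible, though it would probably use most of your three-copy pool. Good DNA, plate calibrators and triplicates should make random miscalls uncommon. If noise were the only problem, I'd expect nearly all sixty to be right.

But the assay counts amplifiable pseudogene copies, and the pseudogene and its reference are themselves sequences that can vary between people. A reference allele that failed to amplify would double the apparent number, which would rarely produce a three. An extra reference copy would generally push common genotypes off the integers, where your filter would reject them.

Variation within the repeat is more troublesome. If one copy carries a primer-site mismatch or lacks the pseudogene target, a four-copy person can read as a clean three. All three replicates would agree, and calibrators wouldn't reveal it because the fault lies in that volunteer's DNA. Four is also the commonest class, so a small failure rate matters. With roughly 160 four-copy volunteers, an invisible fraction of just 1 percent of repeats would put about six into your three-copy group, and 3 percent would put in nearly eighteen. Those rates are illustrations, as I don't know the Danish frequency.

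For budgeting, I would assume about fifty true three-copy carriers among the sixty, with the others mostly carrying four. That is a cautious judgment, and anything from the low forties to nearly sixty is credible. Before sending invitations, confirm the candidates on stored DNA with an independent assay, such as digital PCR within DEFB4. If you need sixty confirmed carriers, reserve money to type about a hundred more volunteers, before allowing for people who decline.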